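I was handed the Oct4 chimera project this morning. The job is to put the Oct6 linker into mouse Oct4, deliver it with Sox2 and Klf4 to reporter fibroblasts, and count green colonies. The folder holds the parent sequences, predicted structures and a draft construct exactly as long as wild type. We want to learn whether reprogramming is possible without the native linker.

An empty dish will only tell me about the linker if the linker is all I changed. The matching length doesn't guarantee that. Oct6's basic cluster, at the start of the homeodomain, is one residue longer than Oct4's, so an even exchange can carry its leading arginine along. That one residue could turn a weakened protein into an apparently useless one.

I'll redraw the construct. The models will show where structural equivalence ends in the upstream domain, and my swap will start just afterward. Next I'll bracket each full run of arginines and lysines, pin their beginnings and ends together, and leave a gap inside Oct4's. Oct6 sequence stops before its bracket, and Oct4 supplies everything from its own bracket onward. I can live with a different total length. Then I'll read through both joins for stray residues.

The evidence for this effect is narrow, and doesn't separate charge from spacing. I can check by testing the position absent, as arginine and as a neutral residue, alongside wild type at comparable protein levels.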